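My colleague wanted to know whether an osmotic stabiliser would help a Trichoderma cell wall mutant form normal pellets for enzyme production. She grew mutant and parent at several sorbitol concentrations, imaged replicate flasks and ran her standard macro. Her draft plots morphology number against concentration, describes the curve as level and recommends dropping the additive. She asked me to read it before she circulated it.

The recommendation is premature. This score approximates (solidity/aspect ratio)^1.5, so pellets that grow rounder while sprouting scattered tufts of healthy hyphae can keep the same value. She should graph the components individually, then order concentrations by closeness to the equally treated parent in diameter, aspect ratio and pelleted share of fungal area. If solidity drifts away from the parent, she should examine the margins before calling that harm. The tuft explanation comes from limited Aspergillus observations, and microscopy must distinguish it from breakage or segmentation errors in Trichoderma.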